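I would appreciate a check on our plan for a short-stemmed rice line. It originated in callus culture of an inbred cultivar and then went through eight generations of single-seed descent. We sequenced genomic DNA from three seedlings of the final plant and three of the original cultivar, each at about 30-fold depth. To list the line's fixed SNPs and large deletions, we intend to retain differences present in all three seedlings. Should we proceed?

Go ahead as planned. Requiring agreement causes trouble when a line is maintained as cultured shoots or cuttings. Those plants can be chimeras or carry different deletions, and a single intact replicate can remove a widespread event from the results.

Your eight generations of single-seed descent settle that concern. Each generation passed through one fertilized egg, so any mixture of lineages in the original regenerant is gone. Repeated selfing has also fixed or eliminated nearly all of its mutations. A fixed difference will be present in every seedling, which is exactly what your filter selects.

Apply your normal mapping and quality filters, and consider SNP positions with adequate coverage in all six samples. Keep those where the three seedlings share a homozygous allele absent from the controls. For deletions, look for intervals where uniquely mapped depth falls close to zero in all three seedlings while remaining normal in the cultivar. Check split reads at the edges, and confirm important calls by PCR across the junction. Linking any of these changes to stem height will require further evidence, such as segregation in a cross.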